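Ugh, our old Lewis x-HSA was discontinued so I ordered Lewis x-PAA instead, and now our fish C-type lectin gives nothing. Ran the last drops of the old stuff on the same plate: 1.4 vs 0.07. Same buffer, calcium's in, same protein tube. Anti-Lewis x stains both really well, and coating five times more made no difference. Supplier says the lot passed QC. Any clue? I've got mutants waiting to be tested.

Most likely the two conjugates don't present the same thing. Lewis x-HSA is often made from the pentasaccharide LNFP III, whereas the PAA version usually carries just the trisaccharide on a short spacer. An antibody can be happy with either, while your lectin may need the extra sugars or reach. Even the same glycan can bind on one carrier and fail on another, so I'd go back to albumin.

Compare the datasheets first. In order, I'd consider these causes:

- If the old glycan was longer, order LNFP III on HSA or BSA from another supplier. That's your quickest route to testing the mutants.
- If the glycans match, suspect the carrier, linker or spacing, which heavier coating won't change. Choose an albumin conjugate with a linker and loading similar to the old one. Meanwhile, binding and washing at 4°C, or precomplexing the lectin with its detection antibody, may rescue weak PAA binding.
- Less likely, the lectin was binding the albumin or linker. Run plain HSA and an unrelated sugar with the same linker, and check that 10 mM EDTA abolishes binding.

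Coat the replacement at about 5 µg/ml and titrate wild type first. Binding to it, blocked by EDTA and absent on the carrier controls, is enough to proceed with that conjugate alone.

If nothing suitable is sold, have LNFP III custom conjugated or use Lewis x-positive cells by flow. Ask the old supplier about leftover stock too, and buy enough of one lot for the whole mutant series.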